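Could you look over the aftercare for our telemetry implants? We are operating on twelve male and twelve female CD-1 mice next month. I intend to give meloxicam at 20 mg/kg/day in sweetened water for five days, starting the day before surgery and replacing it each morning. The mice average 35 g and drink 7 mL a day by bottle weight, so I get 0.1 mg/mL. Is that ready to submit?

Your arithmetic is right, but please replace this regimen. It can produce gastrointestinal inflammation and even peritonitis, and your females are the likeliest to become ill. It also gives uneven exposure. Drinking drops off at lights-on, after which meloxicam halves about every 2.3 hours. Eight hours without intake leaves 0.5^(8 ÷ 2.3), or 9%, and late-day levels usually miss the estimated therapeutic range. Your head start, sweetener and daily renewal cannot prevent that.

Take this plan to your veterinarian.

1. Consider carprofen for the bottles, and arrange separate analgesia for implantation and early recovery.
2. If you inject meloxicam once at 5 mg/kg subcutaneously, count on only about six hours.
3. Pilot the replacement in both sexes, drawing plasma at lights-on and lights-off on the first and last days. Finish with stomach and small-intestine histology.
4. Include treated mice without implants, so that you can distinguish drug effects from pain.

The meloxicam evidence comes from another strain and doesn't directly address pain relief, so assess your implanted mice late in the day, whichever drug you choose.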